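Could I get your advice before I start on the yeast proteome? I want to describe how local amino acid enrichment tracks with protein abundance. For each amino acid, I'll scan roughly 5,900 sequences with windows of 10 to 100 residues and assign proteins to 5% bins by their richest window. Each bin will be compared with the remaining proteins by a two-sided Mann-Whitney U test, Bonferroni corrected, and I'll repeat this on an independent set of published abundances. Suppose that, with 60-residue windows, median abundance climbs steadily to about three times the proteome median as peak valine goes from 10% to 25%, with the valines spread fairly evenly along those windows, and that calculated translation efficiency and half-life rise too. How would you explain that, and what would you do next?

My first thought is whether the rich bins are simply collecting proteins with runs of five or more identical residues, since those are linked to abundance and half-life. For that to explain the trend, such runs would have to be common in these bins and go with higher abundance. But 10% to 25% of a 60-residue window is only 6 to 15 valines, and yours are evenly spread, so they aren't forming runs. Runs also go with lower abundance and shorter half-life, so any elsewhere in these proteins would tend to weaken your trend. I'd let that go.

So what does a valine-rich stretch suggest? Valine is hydrophobic, favours beta strands and packs well into folded cores. I'd expect many of these windows to lie in compact domains, such as those of metabolic enzymes, which are often long-lived and encoded with preferred codons. That fits your other two measurements, because faster synthesis and slower removal both raise the steady-state level. It doesn't mean that adding valine to a protein would make it more abundant.

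Next, I'd run your independent abundance set, see how the trend holds across window sizes, and map the windows onto structures and functional annotations to test the folded-domain idea. My reading is that local valine enrichment really does track abundance, most likely because it marks stable, well-folded proteins that yeast translates efficiently.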